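Can a perfectly accurate measurement give the wrong answer? Anatomists mounting a retina lose some of its edge, where cells are sparse. They may count every surviving cell correctly and still report a total that is too small and a density that is too large.

Immunologists culturing mouse gut overnight face a starker version. The fingerlike villi detach into the liquid, sometimes taking the entire detectable gene response along, so the harvested tissue seems inert. In each case, location decides what gets collected, and location also matters to the result.

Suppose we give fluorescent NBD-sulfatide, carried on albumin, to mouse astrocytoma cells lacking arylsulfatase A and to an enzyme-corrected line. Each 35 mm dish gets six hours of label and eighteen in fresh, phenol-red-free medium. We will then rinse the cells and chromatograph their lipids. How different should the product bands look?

The attached cells correspond to the trimmed retina or the bare gut wall, and the liquid above them to the missing tissue. What that liquid holds is a fact about this probe: its breakdown products are largely exported. Expect a misleadingly small difference, suggesting that correction has barely worked.

Measure turnover in the chase medium instead. Villi can be spun down, but these lipids need capturing on a C18 column. Wash it with 4 mM hydrochloric acid and elute with 1:1 chloroform/methanol. Also deliver the anionic sulfatide as you would DNA, mixing 5 nmol in 1.5 µL methanol with 1.5 µL FuGENE HD per dish, which gives deficient cells three to four times the uptake from albumin. Corrected cultures should then show products in their medium, and deficient cultures almost none.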